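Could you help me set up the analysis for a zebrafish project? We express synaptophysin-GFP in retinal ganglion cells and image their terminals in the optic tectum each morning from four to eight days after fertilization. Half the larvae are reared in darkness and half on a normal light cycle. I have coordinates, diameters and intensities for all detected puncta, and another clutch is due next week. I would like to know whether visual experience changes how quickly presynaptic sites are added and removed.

Use your morning stacks to measure net change, and record rapid movies from the next clutch. Do not link coordinates between mornings. Immature puncta can move, split and merge within minutes, and each relocation would score as one removal plus one addition. If darkness altered mobility alone, you could wrongly conclude that it altered turnover. Large puncta move too, so a size cutoff will not protect you, and a wider search radius picks up neighbors.

For the existing stacks:

1. Outline the same tectal volume using anatomical landmarks, and count puncta in 3D with unchanging settings.
2. Discard sessions with degraded clarity or shifted mean punctum brightness, which can imitate a density change.
3. Compute D = count/volume and percentage change = 100 × (D₂ − D₁)/D₁. Watch for tissue growth, which can dilute density.
4. Plot every field separately, then compare rearing groups with fields nested within larvae. Call the outcome net change, since equal addition and removal cancel.

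For the new clutch:

1. At each age, take a stack every 30 seconds for up to 30 minutes in both groups.
2. Track puncta in 3D, provisionally calling steps above 0.1 µm/s movement. Confirm that stationary puncta jitter less than this.
3. Fit a Gaussian mixture to the diameters to separate small from large puncta, and give the fraction of each that moves within a fixed window.
4. For the movers, give speed, path length per minute and net displacement per minute.
5. Give splitting and merging their own rates, each as 100 × events/(puncta × minutes).

These settings come from limited work in mouse cortex, so check them against your first fish movies. You would also need a postsynaptic marker to tell whether a moving punctum is a synapse, an unpartnered terminal or cargo in transit.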